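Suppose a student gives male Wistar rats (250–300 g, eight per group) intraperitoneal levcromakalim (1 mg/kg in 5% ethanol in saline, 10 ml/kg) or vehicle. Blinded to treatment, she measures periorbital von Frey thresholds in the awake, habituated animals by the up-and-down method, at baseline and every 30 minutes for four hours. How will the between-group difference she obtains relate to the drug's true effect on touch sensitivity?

Let's start with what the filament records: the force at which a rat pulls its head away or swipes at its face. That depends on both feeling the touch and being willing and able to move, so we need to ask what else in the injection could change either.

First we have the ethanol, which can dull pain, sedate or irritate. Five percent by volume at 10 ml/kg is about 0.4 g/kg, whereas clear analgesia and sedation in rats generally take roughly 1 g/kg or more. With clearance at roughly 0.3 g/kg per hour, most is gone within the first hour or two. Both groups also get the same amount, so any small shift or abdominal discomfort largely subtracts out. To distort the difference, ethanol would have to interact strongly with the drug or push both groups to the end of the filament range, and neither is likely at this dose. If levcromakalim did nothing, we would see two overlapping curves, perhaps with a shared early wobble.

Then we have something the vehicle cannot match. Levcromakalim is a vasodilator, and this dose will lower blood pressure appreciably. A sluggish rat could respond less, which would tend to hide hypersensitivity. However, head withdrawal takes very little effort, so we would need visibly subdued animals to erase a substantial threshold drop. Some blunting near peak hypotension is plausible, but losing the effect across four hours is much less so. Noting posture and alertness at each reading will help us spot it.

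So we should expect the between-group difference to be a fair estimate of the drug's effect on touch sensitivity, in direction and approximate size, with lower thresholds than vehicle indicating real hypersensitivity. The ethanol is adequately controlled, and she can run the experiment as planned.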